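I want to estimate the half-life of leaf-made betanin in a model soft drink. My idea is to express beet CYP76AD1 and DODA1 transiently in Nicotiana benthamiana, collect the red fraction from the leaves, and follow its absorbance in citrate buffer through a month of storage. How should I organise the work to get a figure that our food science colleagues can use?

First I have to make the right compound. Those two genes alone give a low yield of mainly gomphrenin I, so I'd be reporting the half-life of betanin's isomer. Neither mass nor absorbance would warn me, since both compounds show m/z 551.1 and peak at 538 nm. Co-expressing the 5-O-glucosyltransferase Db5GT makes betanin the main betacyanin and gives much more of it. I'll add Db5GT, use the retention times of both standards to select the betanin fraction, and start the storage series with that material.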